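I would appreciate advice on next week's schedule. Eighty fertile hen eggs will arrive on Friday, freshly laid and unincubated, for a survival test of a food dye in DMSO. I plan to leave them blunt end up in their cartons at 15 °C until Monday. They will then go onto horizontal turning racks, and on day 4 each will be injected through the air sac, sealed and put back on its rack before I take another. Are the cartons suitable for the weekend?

Yes, the cartons are fine. Standing upright raises mortality when an early chick embryo has just received DMSO through the air sac, and then even a few minutes matters. Your weekend storage comes before both incubation and dosing. There will be no injected liquid in those eggs, and no blood vessels will have formed. Your day 4 procedure already gets each sealed egg back onto its side promptly. Store them blunt end up at 15 °C as planned, let them come to room temperature on Monday, and start the incubation.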